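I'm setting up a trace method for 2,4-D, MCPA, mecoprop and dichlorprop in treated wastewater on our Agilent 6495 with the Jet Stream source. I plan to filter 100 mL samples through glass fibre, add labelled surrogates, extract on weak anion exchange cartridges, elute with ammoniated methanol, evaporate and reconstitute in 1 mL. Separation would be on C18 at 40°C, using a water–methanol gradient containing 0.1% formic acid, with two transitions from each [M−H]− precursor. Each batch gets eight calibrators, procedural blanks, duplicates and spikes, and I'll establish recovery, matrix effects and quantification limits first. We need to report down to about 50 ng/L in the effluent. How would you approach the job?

Your hundredfold enrichment turns 50 ng/L into 5 µg/L, or roughly 25 pg in a 5 µL injection at full recovery. That should be comfortable on a 6495, so I would look for anything that could consume a large part of that margin.

The preparation seems unlikely to do so. These acids are anionic at effluent pH, so they should pass through glass fibre and bind to the weak anion exchanger. Ammoniated methanol releases them by neutralising the sorbent, and evaporation losses should be small. Competing anions and organic matter could reduce recovery, but your surrogates and spikes will reveal that. Formic acid may cost some negative-ion response, although it improves retention on C18, and you are already measuring matrix suppression.

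The less obvious risk lies between the spray and the first quadrupole. General-purpose settings assume that the precursor survives heating and ion transfer. Phenoxy acid anions readily lose their side chain to form chlorinated phenoxides, and the hot Jet Stream gases and the RF fields in the 6495's ion funnels can promote that before mass selection. Both transitions would then weaken together, and optimising collision energy would not recover them. Labelled surrogates would fragment similarly, so recoveries and ion ratios could look normal while sensitivity was poor. The weaker qualifier transitions in effluent would probably suffer first.

I would keep your extraction and chromatography and take one precaution before validation: tune explicitly for survival of the intact precursors. Inject standards under your LC conditions, watch each [M−H]− alongside its phenoxide, and step down the funnel RF amplitudes and gas temperatures to find the best precursor signal. I cannot say how large the loss would be at your default settings, but with that checked I am fairly confident that you can report down to 50 ng/L.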